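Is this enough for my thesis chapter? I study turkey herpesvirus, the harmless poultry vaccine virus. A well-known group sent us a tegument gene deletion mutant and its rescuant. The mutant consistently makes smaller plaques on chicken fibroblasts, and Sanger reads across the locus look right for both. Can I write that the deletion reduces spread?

Best answer: Not yet. Plaque picking, passage and tube mix-ups can leave a supposed pair a dozen or more protein-changing mutations apart, despite correct target alleles. Nobody knows how common this is, so check yours.

Sequence the entire genomes of the stocks you plated. Map both to the same reference, looking for substitutions, indels, large deletions and foreign DNA. Outside the repair, they should share essentially every near-fixed variant. If the deletion is their sole difference, make your claim. If not, remake them from one clone, resequence and repeat the assay.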